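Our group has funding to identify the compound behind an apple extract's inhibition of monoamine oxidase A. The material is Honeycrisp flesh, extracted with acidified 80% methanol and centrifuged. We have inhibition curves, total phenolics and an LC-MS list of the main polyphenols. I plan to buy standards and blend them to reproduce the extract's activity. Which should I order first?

Hold the order until you know which fraction carries the activity. Apple thaumatin-like protein survives this extraction, and its fraction inhibits your enzyme. A small-molecule LC-MS survey would miss it, so you could be chasing activity that no blend of standards reproduces.

1. Examine extract from 20–35 mg of flesh by reducing 15% SDS-PAGE. A Coomassie band close to 33 kDa suggests the protein is present.
2. Pass 1 mL through a 120 mL Superdex 75 column in 20 mM Tris-HCl, pH 7.8, with 100 mM NaCl. Keep the protein at around 0.6 column volumes, and collect polyphenols until the peak near 1.3 has passed.
3. Recover the most tightly held phenolics with 1 mL of 1 M NaOH and neutralise straight away.
4. Check the phenolic pools for leftover protein by gel, requantify them, and assay all fractions and the original extract with matched blanks.

Profile the active, protein-free pools and buy their constituents, using those pools as your blend's benchmark. Only one cultivar has been examined, and bound polyphenols may contribute to the protein fraction's activity, so keep that fraction for follow-up.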